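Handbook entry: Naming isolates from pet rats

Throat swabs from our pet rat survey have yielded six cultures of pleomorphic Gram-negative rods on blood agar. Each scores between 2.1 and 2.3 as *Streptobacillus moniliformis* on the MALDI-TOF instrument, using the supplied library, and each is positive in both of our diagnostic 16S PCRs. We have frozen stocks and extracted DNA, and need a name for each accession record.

1. List the library's *Streptobacillus* species, and record "*Streptobacillus* sp." if close relatives are missing. A sister species with only about 90% genome identity can share enough peaks and primer sites to exceed 2.0 and pass both PCRs, even though distant relatives fail. Put the presumptive species in the notes.

2. Compare nearly complete 16S sequences with type strains, including the variable first 300 bases. Expect about 99.8% identity or more within the species. Sisters can exceed 98%.

3. Align and concatenate *groEL*, *recA* and *gyrB*, and build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Name only isolates inside the species cluster, because a neighbouring branch may be another species.

4. Resolve doubts by calculating average nucleotide identity against the type strain in both directions. The boundary is 95–96%. Keep "sp." if nothing matches, since biochemistry cannot decide.

5. Add sequence-confirmed spectra, then check that the nearest relative separates by score and dendrogram. Evidence for this error is thin and varies between laboratories, so our own system needs testing.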